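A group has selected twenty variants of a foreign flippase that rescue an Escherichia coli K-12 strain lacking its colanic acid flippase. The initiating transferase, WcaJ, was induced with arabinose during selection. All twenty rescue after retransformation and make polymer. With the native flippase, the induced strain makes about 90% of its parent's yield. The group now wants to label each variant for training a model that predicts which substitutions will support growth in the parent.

Assign labels only after testing every variant with wcaJ under native control. The reason follows from how the hits arose.

Let S be precursor supply, F flippase capacity, and L later capacity. In a simplified picture, output is min(S, F, L). With an efficient flippase, this becomes min(S, L), so the 90% says nothing about a variant's F. If L limits output, it can also hide a large difference in S. Selection demands only enough F to keep trapped intermediates tolerable at the induced supply. Therefore, you cannot infer that native control adds just a tenth to a variant's burden. This explanation is plausible but untested, and the fraction that transfers must be measured. Most could fail.

Give the parent an inducible native flippase elsewhere. Keep it induced while placing each variant at the native flippase locus, retaining the promoter and ribosome-binding site. Plate dilutions with and without inducer alongside native and unmutated foreign controls, scoring colony size and uninduced/induced counts. Label a variant positive only if it passes and still makes polymer after the spare copy is deleted.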